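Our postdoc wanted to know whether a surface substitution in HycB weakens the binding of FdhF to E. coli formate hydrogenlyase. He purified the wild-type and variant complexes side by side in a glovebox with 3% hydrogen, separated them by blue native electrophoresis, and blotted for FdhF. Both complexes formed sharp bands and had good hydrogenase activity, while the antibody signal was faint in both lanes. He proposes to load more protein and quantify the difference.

Heavier loading is unlikely to answer his question, because even the wild type loses almost all its FdhF when purified under hydrogen. With the control already near zero, a weaker interface has no room to show itself. Sharp bands and good activity only show that the hydrogenase core survived.

He should grow both strains fermentatively again, then lyse, purify and run the gels in ordinary air, where part of the FdhF stays bound. A small wild-type batch should come first. He needs to see the 80 kDa subunit co-elute with the Hyc proteins in the earlier main gel-filtration species, and to verify it by mass spectrometry. Including his glovebox sample on the blot will test the atmosphere effect, which rests on limited evidence. If FdhF also survives electrophoresis, he can compare the ratio of FdhF to HycE between identically handled wild-type and variant samples.

Hydrogen uptake will fall to something like a twentieth because oxygen harms the [NiFe] site, and he should not reject the samples for that. Any binding difference will describe air-exposed complexes. Activity comparisons still belong in the glovebox.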